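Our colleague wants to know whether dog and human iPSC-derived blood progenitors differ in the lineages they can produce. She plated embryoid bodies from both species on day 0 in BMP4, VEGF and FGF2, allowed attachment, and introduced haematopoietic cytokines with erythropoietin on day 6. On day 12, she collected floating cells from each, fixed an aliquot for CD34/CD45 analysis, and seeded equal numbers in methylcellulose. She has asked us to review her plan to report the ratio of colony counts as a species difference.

Repeat the dog arm with a day 7 harvest before comparing colony output. Under these conditions, canine CD34+CD45+ cells are concentrated in days 6–7 and may have disappeared by day 9. Her day 12 suspension probably contains mostly later, increasingly erythroid cells. A low colony count could then reflect a missed progenitor stage and be mistaken for poor canine potential. The fixed aliquot will show whether any double-positive cells remained.

She should locate each line's peak independently. For the dog, that means daily staining across days 5–9, with yield calculated as viable cells times the double-positive fraction in both floating and attached material. This check is necessary because the early window is known from only one protocol and apparently one line.

She should then sort live, single, double-positive cells at equivalent stages, seed equal numbers, and score colony types after 14 days. The dog cells are likely to be primitive-like, giving mainly small erythroid colonies. Comparing them with definitive human progenitors would confound species with developmental programme, so potential must be considered alongside stage.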